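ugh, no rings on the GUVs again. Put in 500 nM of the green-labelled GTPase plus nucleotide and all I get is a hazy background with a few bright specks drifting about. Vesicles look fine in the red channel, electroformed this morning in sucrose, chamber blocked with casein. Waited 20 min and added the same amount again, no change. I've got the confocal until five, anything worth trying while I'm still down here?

Yes, try a fresh chamber with the protein added first and the nucleotide last. Haze plus drifting specks suggests it's staying in solution and partly assembling or aggregating there. Spin the stock for ten minutes at top speed in a cold microfuge, give it five minutes with the GUVs, at 2 µM if you can spare it, then add fresh 1 mM nucleotide while imaging. Make sure there's 2 to 5 mM magnesium and that the buffer matches the sucrose osmolarity.

During the spin, look at protein in buffer alone, with and without nucleotide. Specks in both suggest aggregates, while specks only with nucleotide suggest self-assembly.

If you're using GTP, binding may be over before you look, so watch the first two minutes. Run a second well with GTPγS, or GDP plus aluminium fluoride if that activates your protein.

Faint rings can also hide in the haze. Focus at the equator, average a few frames and draw a line profile, with the red laser off and bare GUVs as a bleed-through control.

If there's still nothing by four, suspect the membrane. Make the outside about 10% hyperosmotic to slacken the vesicles, and next time include 20 to 30% PS or the protein's preferred lipid. Flotation with small liposomes of the same mix will tell you whether it needs curvature.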